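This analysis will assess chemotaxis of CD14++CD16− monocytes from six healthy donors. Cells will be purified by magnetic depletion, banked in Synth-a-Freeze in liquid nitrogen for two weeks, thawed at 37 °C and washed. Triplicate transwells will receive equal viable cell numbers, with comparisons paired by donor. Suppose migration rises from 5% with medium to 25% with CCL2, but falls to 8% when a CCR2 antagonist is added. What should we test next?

We should next test whether the CCR2-dependent migration is directional, using a checkerboard assay with CCL2 below the membrane, above it, or on both sides. Migration that requires a higher concentration below will indicate chemotaxis, while a similar rise with equal concentrations will indicate increased random movement. We should then titrate the antagonist and confirm that it spares migration towards an unrelated attractant such as fMLP.

These steps follow because CCL2 raises migration fivefold, and the antagonist removes 17 of the 20 added percentage points, or 85%. If that pattern holds across the six donors, it supports a response mediated mainly by CCR2, as expected for classical monocytes.

Freezing would undermine this reading if it left the cells too impaired to respond, but the rise to 25% shows that they respond well. Every condition also uses equal viable numbers from the same donor's thawed cells, so storage damage cannot account for the differences between wells. Fresh cells might give somewhat different percentages, but the follow-up can proceed with the banked cells.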